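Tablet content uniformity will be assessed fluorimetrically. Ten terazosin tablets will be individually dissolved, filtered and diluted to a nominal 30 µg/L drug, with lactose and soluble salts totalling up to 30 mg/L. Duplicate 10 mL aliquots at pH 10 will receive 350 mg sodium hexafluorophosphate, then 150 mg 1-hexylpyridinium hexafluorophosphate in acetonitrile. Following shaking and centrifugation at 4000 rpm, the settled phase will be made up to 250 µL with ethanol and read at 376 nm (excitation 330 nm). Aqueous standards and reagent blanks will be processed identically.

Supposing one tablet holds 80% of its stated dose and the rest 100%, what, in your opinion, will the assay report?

The assay should report one tablet near 80% of its stated dose and nine near 100%. With the same dilution, the weak tablet gives 24 µg/L against 30 µg/L. Even complete extraction from 10 mL into 250 µL gives only 1.2 mg/L, dilute enough for fluorescence to remain essentially proportional to concentration. Identically processed standards account for incomplete recovery, and the blanks account for reagent background.

The standards do lack the tablet excipients, which are present at up to a thousand times the drug's mass. Could these alter extraction or fluorescence? They would have to change the phase separation, shift the pH, or enter the extract and absorb, emit or quench. However, 30 mg/L is only 0.3 mg per aliquot, beside 350 mg of sodium hexafluorophosphate added to every tube. Its contribution to ionic strength is negligible, and the pH is set to 10. Lactose strongly prefers water and has no appreciable absorption at 330 or 376 nm, while ordinary salts at these submillimolar levels are too dilute to quench significantly. All ten tablets also contain practically the same excipients, so any slight effect on recovery would preserve their ratios.

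The straightforward expectation therefore holds. Both aliquots from the weak tablet should give about 0.80 times the blank-corrected signal of the others, corresponding to roughly 24 µg/L, or 80% of label, within ordinary replicate scatter.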